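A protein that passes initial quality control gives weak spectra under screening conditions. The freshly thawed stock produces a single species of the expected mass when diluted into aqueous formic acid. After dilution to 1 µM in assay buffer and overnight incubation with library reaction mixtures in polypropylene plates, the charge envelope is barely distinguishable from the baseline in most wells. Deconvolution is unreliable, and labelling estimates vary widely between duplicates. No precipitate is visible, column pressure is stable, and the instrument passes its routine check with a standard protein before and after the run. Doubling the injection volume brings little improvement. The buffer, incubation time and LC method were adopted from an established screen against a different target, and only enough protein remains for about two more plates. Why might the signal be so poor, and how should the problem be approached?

The likeliest explanation is that this protein does not tolerate a night in the borrowed screening conditions. The initial check tested only fresh protein in acid, and the standard largely clears the instrument. At 1 µM, even complete precipitation could be invisible.

There are four causes worth considering, in this order:

- The reaction mixtures may be damaging the protein. Leftover coupling reagent or excess electrophile can aggregate it or spread its signal over many adducts. A hydroxylamine quench, if used, can cost one protein its signal even when close relatives tolerate it. Dilute the mixtures further, omit or change the quench, or clean them up.
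- The protein may be adsorbing or aggregating in the buffer alone. Try low-binding plates, 2 to 5 µM protein, conditions closer to its storage buffer, and a shorter or colder incubation.
- Buffer components, especially detergent, may be suppressing ionisation, which would explain why injecting more barely helps. Omit detergent and lengthen the desalting wash.
- The LC method may recover this protein poorly. Try a broader gradient on a C4 column at about 60 °C, and check the divert and processing windows.

Use about a dozen wells to separate these before running another plate. In duplicate, prepare protein at 1 µM in buffer alone, with matched DMSO, with a mock reaction lacking the library building block (with and without any quench), and with a typical reaction mixture. Inject immediately, at two hours and overnight, alongside fresh 1 µM protein in formic acid on the same LC method.

A weak formic acid sample implicates the LC method or simply too little protein. Immediate loss in buffer suggests suppression, while gradual loss suggests adsorption or instability. Loss only with DMSO, mock or library mixture points to the solvent, shared reagents or compounds, respectively. If the result is ambiguous, a silver-stained gel of spun supernatants shows whether the protein is still in solution.

If omitting the quench restores the mock's signal and leaves the protein mostly unmodified, screen unquenched. Leftover reagent can then label the protein, so include reagent-only wells, reject multiple labelling and confirm hits with purified compounds.

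Confirm the fix on one row, with a known binder if available. If overnight incubation remains unworkable, screen for one to two hours and stagger the additions, since time in the autosampler counts as incubation.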